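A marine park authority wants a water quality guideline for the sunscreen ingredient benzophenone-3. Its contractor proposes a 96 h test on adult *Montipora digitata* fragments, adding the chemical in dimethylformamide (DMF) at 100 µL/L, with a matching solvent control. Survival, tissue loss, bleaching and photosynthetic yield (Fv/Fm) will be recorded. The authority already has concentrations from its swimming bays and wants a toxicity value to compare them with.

A coral can be stressed while all four of these measurements look normal. DMF can make this species eject its mesenterial filaments, or digestive threads, below the customary 100 µL/L limit, while those measurements can miss even fifteen times that limit.

**1. Why might the proposed test give a doubtful guideline?**

The solvent control could pass although the chemical was being tested on stressed animals. Whether DMF changes its toxicity is unknown, and the guideline would inherit that uncertainty.

**2. How should the contractor dose?**

Leave the solvent out. Stir excess chemical in seawater, in glass, for at least 48 h at test temperature. Let it settle for at least an hour and collect the central 80% with a glass pipette, avoiding particles. Dilute this saturated stock with seawater, choosing the spacing from a pilot, since bleaching can begin far below lethal concentrations.

Renew solutions at 48 h. Analyse fresh and aged water, and renew more often if losses exceed 20%. Calculate recovery as 100 × measured/nominal, and report mean measured concentrations if it falls outside 80–120%.

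If DMF is unavoidable, use about 6 µL/L or less, equal across treatments. Score filament ejection and deep polyp retraction under a stereomicroscope. If they are commoner in solvent controls than in seawater controls, reduce the DMF and flag possible confounding. This check matters because the evidence covers one clone and establishes no safe dose.

**3. Which value should support the guideline?**

Take the lower of the bleaching EC50 and the LC50, measuring bleaching as greyscale brightness gained between standardized photographs. House six fragments per group separately. Include 38 µg/L nominal copper, which should bleach them without affecting survival or Fv/Fm. Proposed negative control limits are no deaths, tissue loss in at most one fragment, initial Fv/Fm of at least 0.45, and bleaching of at most 30%, scaled across the experiment as 100 × (value − minimum)/(maximum − minimum).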